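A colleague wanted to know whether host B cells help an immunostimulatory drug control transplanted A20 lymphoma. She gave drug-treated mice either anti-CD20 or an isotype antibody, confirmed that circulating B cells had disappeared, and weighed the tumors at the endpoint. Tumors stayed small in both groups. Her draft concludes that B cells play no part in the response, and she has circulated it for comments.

The conclusion should read "undetermined," because anti-CD20 may have treated the lymphoma. Direct suppression could compensate for lost host protection, and her controls would look exactly the same. A B cell tumor makes this especially plausible, although tumors of any lineage deserve the check.

The essential addition is a stain of her own inoculum with the depleting clone. It needs Fc blocking, a viability dye, an isotype and splenocytes as a positive control. She should also stain tumor from untreated mice, since expression can shift in vivo. A tumor label or host marker will help her exclude normal B cells.

She should then compare anti-CD20 with isotype in mice receiving no drug. Slower growth would establish an effect independent of treatment. If it persisted in hosts lacking B cells, action on the tumor would be the likelier cause.

If the lymphoma is positive, I recommend repeating the work with a CD20 knockout line. She must show that it grows comparably, still responds to the drug and is no longer directly inhibited by the antibody. Genetically B cell-deficient hosts would avoid the antibody altogether, but their immune responses develop differently. Transfers of negatively selected lymphocytes from treated or control donors, with and without B cells, are useful only if protection proves transferable. All these designs need validation. Depleting before implantation is an unreliable shortcut, because residual antibody can meet the incoming tumor.

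If the lymphoma is negative, she can keep the antibody and run four groups, crossing drug or vehicle with anti-CD20 or isotype, with doses guided by B cell counts. Within each antibody condition, benefit is mean log tumor weight with vehicle minus that with drug. Benefit under isotype minus benefit under depletion estimates the B cell contribution. Depleted vehicle controls must still have readily measurable tumors. These extra groups cannot replace the stain, since direct killing changes how much tumor the immune system has to control.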